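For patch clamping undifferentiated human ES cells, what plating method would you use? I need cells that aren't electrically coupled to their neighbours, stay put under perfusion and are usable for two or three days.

I'd plate single cells sparsely on coated glass coverslips and keep them in 10 µM Y-27632 until you record. ROCK inhibition keeps isolated hESCs alive, and leaving it in weakens their myosin-dependent junctions. They can still form colonies on matrix at this dose, so low density matters.

- Coat acid-washed 12 mm coverslips with laminin-521 at 5 to 10 µg/ml for two hours at 37°C. It grips single cells well, although Matrigel or Geltrex is usually adequate.
- Dissociate with Accutase for 5 to 7 minutes, strain, and seed 2,000 to 5,000 cells/cm² in your usual medium with inhibitor. Set up a few densities, using the sparsest for day three.
- Feed daily and start recording the morning after plating, using a fresh coverslip every hour or so.
- Perfuse at 1 to 2 ml/min, with the inlet pointing away from the cells.

Choose cells with no visible contacts, watching for the thin processes that Y-27632 encourages. An isolated cell should give a capacitance transient that fits a single exponential, whereas a slow tail or unusually large capacitance suggests a partner. Lucifer yellow in the pipette will confirm this in your first few recordings.

If cells lift, put poly-D-lysine at 50 to 100 µg/ml under the laminin. If they're too flat to seal, choose plumper ones or record a few hours after replating. If pairs dominate by day three, plate fresh coverslips daily, or drop the matrix. With continuous 10 µM inhibitor, hESCs can grow mostly as separate cells on poly-D-lysine alone in mTeSR, or on untreated polystyrene dishes in fibroblast-conditioned medium. Test that they hold under your perfusion first. I'd reserve carbenoxolone for when you must record within colonies, because it also affects other channels.

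ROCK signalling can influence channels too, so leave the inhibitor out of the bath and compare your main result with cells plated overnight on laminin-521 without it, seeded more heavily to allow for losses. Stain a sister coverslip for OCT4 and NANOG on day three, since isolated cells look fibroblast-like even when undifferentiated.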